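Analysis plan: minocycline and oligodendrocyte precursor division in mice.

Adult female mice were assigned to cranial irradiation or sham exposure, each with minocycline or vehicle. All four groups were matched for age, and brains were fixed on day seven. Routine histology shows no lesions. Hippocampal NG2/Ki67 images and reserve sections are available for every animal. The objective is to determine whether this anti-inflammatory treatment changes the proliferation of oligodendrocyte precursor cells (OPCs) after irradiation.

The primary outcome will be the density of nonvascular Ki67+/NG2+/Iba1− cells. NG2 and Ki67 alone are insufficient because microglia in cycle can carry NG2 labeling and remain ramified in intact tissue. A drug that merely reduced microglial division could therefore appear to suppress OPCs. Support for this concern comes from male rats given one dose, so the overlap will be measured directly in these mice.

Reserve sections will be labeled for all three markers and imaged confocally at 0.5 µm intervals. Scorers will require signal encircling each Ki67+ nucleus and will classify all Iba1+ cells as microglia or macrophages. A separate NG2/Iba1/PDGFRα stain will test whether nearly all NG2+/Iba1− cells express PDGFRα.

Contamination, c, is defined as the Iba1+ fraction of NG2+/Ki67+ cells and will be estimated in all four groups. Within each drug condition, the corrected radiation effect will equal the pooled fold change × (1 − c_irradiated)/(1 − c_sham).

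Both dividing populations will be reported per cubic millimeter by subfield. Neither will be interpreted as evidence of oligodendrocyte production.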